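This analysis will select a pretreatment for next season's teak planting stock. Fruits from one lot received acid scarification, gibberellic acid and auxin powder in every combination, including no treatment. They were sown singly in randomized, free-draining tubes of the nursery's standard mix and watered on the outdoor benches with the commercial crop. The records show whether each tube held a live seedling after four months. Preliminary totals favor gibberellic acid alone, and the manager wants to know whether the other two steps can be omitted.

The natural first choice is to compare the treatments on seedling yield and adopt the best one, preferring fewer steps when extra work brings no useful gain.

That choice can mislead when stony seed is screened in closed dishes and later grown in soil. Irrigation may remove hormone that a dish would retain, so gibberellin alone can disappoint, and apparently useless steps can become valuable in combination. Here, however, every combination was sown in the production mix, in draining tubes, under routine watering. The ranking already describes the nursery, and we will use it directly.

We will fit a binomial model to the number of tubes with a live seedling out of those sown, with treatment as an eight-level factor. We will report each proportion with its 95% confidence interval and compare gibberellic acid alone with the alternatives, allowing for multiple comparisons. If it beats untreated seed and the intervals exclude a worthwhile gain from acid or auxin, both steps will be omitted. No additional confirmation stage is required.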